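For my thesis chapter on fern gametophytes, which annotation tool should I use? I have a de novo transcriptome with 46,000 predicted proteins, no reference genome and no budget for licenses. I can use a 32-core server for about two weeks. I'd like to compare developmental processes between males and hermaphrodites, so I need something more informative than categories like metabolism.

I'd use eggNOG-mapper, which is free and transfers detailed GO terms through orthology, so it needs no genome. Your proteins should take hours to a day, leaving time to supplement it.

1. Keep one representative protein per gene so isoforms don't inflate your counts, and check completeness with BUSCO.
2. Run eggNOG-mapper in DIAMOND mode with the taxonomic scope set to Viridiplantae, including electronic GO evidence. Allow about 50 GB for the databases.
3. Run InterProScan with GO output, allowing a few days, and merge the results. Its domains help identify transcription factors lacking clear orthologs.
4. Run OrthoFinder with Ceratopteris, Arabidopsis, Physcomitrium and Marchantia to find candidates for antheridiogen and gibberellin signaling, meristem formation and sperm development. The bryophytes matter because Arabidopsis lacks motile sperm.
5. Test male-biased and hermaphrodite-biased genes separately in topGO, using the full Biological Process ontology, since GO slims give the broad categories you want to avoid. Use the weight01 algorithm, a minimum node size of 5 to 10, and your expressed, annotated genes as background.

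If installation is troublesome, Mercator4 is a good plant-specific web alternative, free for academic use. PANNZER2 is worth adding if GO coverage is thin.

Expect some flower and seed terms inherited from Arabidopsis. Treat them as clues to conserved machinery, and confirm your key candidates with gene trees. If animal terms appear, avoid deleting whole branches, since some real plant terms sit beneath them. Instead, keep terms with experimental support in any green plant, plus their ancestors, and map the rest to their most specific retained ancestors. Review what that excludes, as valid fern sperm terms may need adding back.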